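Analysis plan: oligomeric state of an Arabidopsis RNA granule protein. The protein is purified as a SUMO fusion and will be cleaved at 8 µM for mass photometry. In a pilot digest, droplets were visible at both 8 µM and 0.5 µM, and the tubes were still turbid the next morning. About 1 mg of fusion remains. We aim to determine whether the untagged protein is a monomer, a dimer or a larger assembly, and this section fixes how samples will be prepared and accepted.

Solubilization will be chosen by an early arginine screen. Droplets at 0.5 µM mean that severalfold dilution of the digest will not suffice. High salt cannot be assumed to work either, as some condensates withstand both salt and glycerol while dissolving in arginine. Spinning such a sample would leave only a small, possibly unrepresentative portion to measure.

**Screen.** Fresh aliquots will be cleaved in 25 mM HEPES pH 7.5, 150 mM NaCl and 0.5 mM TCEP, with the bulk kept tagged. No later than one hour after condensation, they will receive pH-adjusted arginine at 0, 50, 100, 250, 500 or 750 mM, at equal protein concentration. Parallel aliquots will receive high salt or glycerol. The pilot tubes will not be used, because aged condensates require more arginine and may be unrecoverable.

**Selection.** Each condition will be imaged, centrifuged and scored by gel densitometry of the cleaved protein:

Soluble fraction = supernatant band intensity ÷ band intensity of an equal unspun volume.

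We will adopt the lowest additive concentration giving no droplets and nearly complete recovery. Salt is acceptable if it meets this standard.

**Preparation.** Once SUMO protease activity has been verified in the selected additive, the main batch will be cleaved in it. The additive will remain through chromatography and clarification to prevent renewed condensation. All fractions will be retained until the product is located.

**Measurement.** Data will be collected on the day of cleavage, with dilution immediately before each recording. Blanks and calibrants will contain matching residual additive. If arginine is used, two residual concentrations will be compared, and a shift toward monomer at the higher one will be reported as possible disruption of a native oligomer.

**Limits.** Support for this approach comes from imaging a few yeast proteins, so recovery must be established here. Loss of droplets does not prove folding, and we will also assess aggregates and compare RNA binding with never-condensed protein.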